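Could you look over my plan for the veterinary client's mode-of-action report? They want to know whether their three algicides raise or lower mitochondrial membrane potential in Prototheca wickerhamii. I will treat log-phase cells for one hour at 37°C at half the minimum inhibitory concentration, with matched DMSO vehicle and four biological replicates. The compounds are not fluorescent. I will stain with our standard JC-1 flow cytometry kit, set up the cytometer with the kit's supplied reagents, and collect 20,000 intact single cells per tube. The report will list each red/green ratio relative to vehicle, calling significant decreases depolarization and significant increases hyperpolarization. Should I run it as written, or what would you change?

The JC-1 red/green ratio reports mitochondrial potential only if the dye reaches the mitochondria comparably in every tube. Red aggregates form above a threshold local concentration, so the ratio depends on dye supply as well as voltage. The question is therefore whether anything besides potential could separate treated cells from vehicle.

Optical interference is unlikely, because Prototheca lacks chlorophyll and the compounds are not fluorescent. Matched DMSO accounts for the solvent. One hour at half the inhibitory concentration should cause little death or change in the proportion of sporangia, and gating on intact single cells further limits both. Four biological replicates of 20,000 cells are reasonable, with the culture as the statistical unit.

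Dye access is harder to dismiss. Standard kits are designed for mammalian cells, whereas Prototheca has a resistant wall. An algicide that loosens that wall, perturbs the plasma membrane or inhibits efflux could admit more JC-1 and mimic hyperpolarization, while reduced uptake could mimic depolarization. Such cells could still pass as intact, and replication would simply reproduce the bias. With unknown modes of action, this bears directly on the client's question.

The uncoupler normally supplied for setup, CCCP, can show that the signal responds to potential in untreated cells, but cannot show that treated cells load equally. That requires uncoupling each treatment too. With potential collapsed, differences in green brightness or residual ratio point to altered loading or nonspecific aggregation. Agreement would support the mitochondrial reading, although it would not exclude every uptake effect.

Run the plan with one addition: a CCCP-treated partner for every vehicle and compound sample. Call depolarization or hyperpolarization only where CCCP clearly collapses the vehicle ratio and the uncoupled compound and vehicle tubes agree in green brightness and ratio; report other shifts as altered staining of unresolved cause. Unequal loading is a plausible, unproven risk, but serious enough to justify the extra tubes.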